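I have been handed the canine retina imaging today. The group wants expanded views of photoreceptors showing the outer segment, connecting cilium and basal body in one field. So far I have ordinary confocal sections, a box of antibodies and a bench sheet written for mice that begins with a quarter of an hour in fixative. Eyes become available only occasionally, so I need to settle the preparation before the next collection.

The outer segment is the fragile part, so it should decide my fixation. A quarter of an hour probably cannot stabilize its membrane stacks in dogs, and I would get distorted outer segments attached to convincing cilia. I will therefore fix the opened eyecup in 4% paraformaldehyde for 3 hours, followed by 2% for 24 hours, and only then punch and peel the retina.

Will that cost me expansion? It should make no detectable difference, although I must retain the 90 minutes of SDS denaturation at 95°C after anchoring and gelling.

I need separate checks for shape and scale. For shape, I will compare rhodopsin and cone arrestin staining with unexpanded tissue. For scale, I will divide the connecting cilium's acetylated tubulin width by 201 nm and look for about 3.8, remembering that this assumes the mouse width applies. Centrin should sit inside the axoneme and CEP290 outside.

The shortest adequate fixation is unknown, and equal antibody brightness is unproven. If a label is faint, I will try both schedules on matched tissue.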